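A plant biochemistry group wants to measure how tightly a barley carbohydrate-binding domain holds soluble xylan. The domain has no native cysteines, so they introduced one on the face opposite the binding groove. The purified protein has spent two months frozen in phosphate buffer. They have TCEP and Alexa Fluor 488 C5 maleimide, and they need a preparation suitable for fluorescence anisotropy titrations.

Consider where the fluorescence will come from. Stored without reductant, exposed cysteines can pair into disulfides, which maleimide cannot label. If a fraction f remains paired, then

dyes per protein ≤ (1 − f) + dyes on amines.

Adding TCEP does not guarantee that f is zero, because some dimers resist it. The amine term grows with time and dye excess, so overnight labeling can replace the missing cysteine signal with lysine signal. Such protein may still bind xylan.

Both terms therefore need controlling. To remove f, treat with 10 mM DTT for 30 minutes at room temperature and compare with untreated protein by nonreducing SDS-PAGE. Adjust the treatment until the band at twice the monomer mass disappears. TCEP resistance is known from cytochrome b5 and may not apply here, so TCEP is acceptable if it passes this gel.

To limit the amine term, desalt away the DTT, which consumes maleimide, and immediately add fivefold dye for two hours at room temperature and pH 7.4. Remove free dye. Because a total cannot distinguish the terms, confirm by tryptic digestion and tandem mass spectrometry that only the cysteine is labeled.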